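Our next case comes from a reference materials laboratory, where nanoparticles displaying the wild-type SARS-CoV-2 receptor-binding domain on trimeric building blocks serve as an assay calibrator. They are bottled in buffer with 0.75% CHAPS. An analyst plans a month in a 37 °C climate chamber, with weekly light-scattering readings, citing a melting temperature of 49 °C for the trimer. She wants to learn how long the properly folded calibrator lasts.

Measure the melting curve in the bottling buffer before setting the chamber. Use tryptophan fluorescence, then stay below the onset, 10–12 °C under the midpoint. Expect to choose about 25 °C. Why so cool? This CHAPS concentration appears to pull the trimer's midpoint from 49 down to roughly 37 °C, where half the domains are unfolded. Light scattering can miss that, because aggregation may lag by weeks. Reports on detergents differ in both size and direction, so include a detergent-free control, and repeat the measurement whenever you change protein or detergent.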